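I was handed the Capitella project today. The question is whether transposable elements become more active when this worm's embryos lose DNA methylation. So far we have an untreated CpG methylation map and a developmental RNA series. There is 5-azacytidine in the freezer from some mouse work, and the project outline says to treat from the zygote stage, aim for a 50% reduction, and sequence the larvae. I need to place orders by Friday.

These are cleaving annelid embryos, and our only reason for picking that drug is that it works in mouse cells. Cytidine analogs behave unpredictably even among annelids. Azacytidine can prevent gastrulation with no detectable demethylation, and decitabine can stop the first division, so deformed worms would prove nothing to me.

I'll order two more compounds. Zebularine is the preferred analog in Owenia, though it removes only a few percent there. The non-nucleoside GSK-3484862 removes most methylation in Nematostella while sparing development, but still needs testing in annelids.

I'll run zebularine at 10, 25, 50 and 100 µM and GSK-3484862 at 5 µM beside azacytidine and matched solvent, using three independent crosses. Each group gets developmental scoring and shallow enzymatic methyl sequencing with conversion controls.

The 50% target has to go. I want the lowest dose giving a repeatable loss in larvae that gastrulate and stay patterned, even if undersized. Then I'll budget about 8(s/d)² + 2 crosses for 80% power, with d my observed loss and s the standard deviation of paired differences.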